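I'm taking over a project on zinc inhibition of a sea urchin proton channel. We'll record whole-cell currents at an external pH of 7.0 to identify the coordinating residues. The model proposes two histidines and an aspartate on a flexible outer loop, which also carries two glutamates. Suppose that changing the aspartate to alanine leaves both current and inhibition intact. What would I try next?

My instinct would be to push harder, with lysine or cysteine. But that changes the question from whether the original part is needed to whether something else in its place can interfere. Interference is possible from positions that normally contribute nothing. A lysine might repel zinc from some way off, and a cysteine on a mobile loop might reach a metal that the aspartate never touches. I'd credit the aspartate and overlook the true ligand, perhaps one of those glutamates.

Both substitutions can alter inhibition at dopamine transporter D206, which probably lies outside its site. The evidence across laboratories is mixed, and I'd have to find out whether this channel behaves similarly.

So I won't use small lysine or cysteine effects to save the prediction. Zinc sometimes binds with one ligand missing, but my entry would read "side chain unnecessary for inhibition, contact in doubt". Next I'd change each glutamate to alanine and run full zinc titrations against wild type. I'd also rebuild the loop in several conformations and simulate without imposed zinc bonds, remembering that even a stable pose proves no contact. The assignment would stay open while I sought a zinc-bound structure of this channel or a close relative.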